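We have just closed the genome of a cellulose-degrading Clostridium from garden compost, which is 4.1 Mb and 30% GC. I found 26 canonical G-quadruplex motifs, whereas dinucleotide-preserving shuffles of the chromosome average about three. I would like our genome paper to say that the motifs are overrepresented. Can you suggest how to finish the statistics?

Hold that sentence until you have changed the shuffling scale. At 30% GC, your motifs may occupy G-rich neighborhoods spanning a kilobase or more. Your shuffles scatter those guanines, so three could badly understate chance.

Generate 1,000 chromosomes by dinucleotide-shuffling each 1-kb block in place, and scan both strands as before. Your p-value is one plus the number containing at least 26 motifs, divided by 1,001. Claim overrepresentation only if this test supports it. Otherwise, write that local composition accounts for the count, which leaves the question of function open.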